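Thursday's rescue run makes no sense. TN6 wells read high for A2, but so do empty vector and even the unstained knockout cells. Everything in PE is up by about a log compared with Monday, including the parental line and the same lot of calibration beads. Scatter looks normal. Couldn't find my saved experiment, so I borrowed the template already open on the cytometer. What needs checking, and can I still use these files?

The borrowed template almost certainly has a higher PE voltage or gain, since the beads shifted too. Compare Monday's and Thursday's FCS metadata for PE voltage ($PnV), gain, compensation and area versus height. If those match, ask the facility about filter changes and Thursday's QC.

The files are probably usable. Provided the brightest cells are on scale and within the linear range, compare TN6 with Thursday's own empty vector and parental controls. To compare days, subtract background and express medians as a percentage of parental, or convert to bead units using each day's beads. Redraw the gates, and recalculate any compensation with controls acquired at Thursday's settings.

If the positives are clipped, rerun them. Recover Monday's settings from its files, confirm the bead position, and export your own template.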